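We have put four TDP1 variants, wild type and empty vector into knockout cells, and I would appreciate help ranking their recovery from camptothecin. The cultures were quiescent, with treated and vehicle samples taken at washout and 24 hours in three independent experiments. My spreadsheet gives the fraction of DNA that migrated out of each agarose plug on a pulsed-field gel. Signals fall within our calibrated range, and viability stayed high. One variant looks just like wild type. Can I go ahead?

A quick sort of the raw 24-hour column would count each line's background fragmentation as unrepaired drug damage. Subtract that background and you can go ahead.

A normal-looking mutant deserves suspicion when the evidence is γH2AX or 53BP1 foci, since some genotypes can lose those signals while breaks remain. Your numbers come from broken DNA moving through a gel. They do not depend on the cell marking its damage, so you have no need to repeat the panel with comets.

Within each experiment, subtract the vehicle fraction released from the treated fraction at each time, converting through your calibration first if the response is not linear. Sort the lines by the corrected 24-hour value, and divide it by the corrected washout value to show the proportion left. Display all three experiments, compare each variant with wild type and empty vector, and give the same rank to lines you cannot separate.

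If that variant still matches wild type, report that it has no detectable defect at this dose and time.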